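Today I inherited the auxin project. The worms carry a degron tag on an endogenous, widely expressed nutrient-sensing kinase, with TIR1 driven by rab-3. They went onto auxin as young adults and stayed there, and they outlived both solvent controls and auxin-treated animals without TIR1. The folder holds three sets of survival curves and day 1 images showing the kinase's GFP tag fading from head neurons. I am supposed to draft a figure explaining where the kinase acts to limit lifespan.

The kinase will be degraded wherever TIR1 appears during those weeks on auxin, and I have only seen day 1. Transgenes driven by rab-3 can become active in the intestine from about day 5. My control without TIR1 cannot expose that, since it removes gut and neuronal degradation together.

So my priority is to measure the tagged kinase in the intestine on days 1, 5, 10 and later, with and without auxin. I'll watch the posterior cells especially and use untagged worms of matching age for autofluorescence. Loss of the target is a better test than visible TIR1, because a little TIR1 may suffice. I'll check muscle and hypodermis too, and image the strain without TIR1 alongside.

Next I'll run lifespans with intestinal TIR1. A similar extension would make the gut a possible explanation without excluding neurons. No extension despite confirmed depletion would support neurons.

The leak is known from few constructs, and ours may differ. For now, my legend will say "depletion in TIR1-expressing cells, possibly including aging intestine."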